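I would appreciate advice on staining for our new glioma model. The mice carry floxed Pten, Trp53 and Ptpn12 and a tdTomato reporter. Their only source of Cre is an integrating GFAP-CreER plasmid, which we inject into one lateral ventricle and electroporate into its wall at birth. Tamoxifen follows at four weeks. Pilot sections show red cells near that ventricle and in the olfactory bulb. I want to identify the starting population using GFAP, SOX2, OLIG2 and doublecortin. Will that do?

Yes, that panel suits the experiment. A wider search becomes necessary when GFAP-CreER is inherited as a transgene. Every cell then carries it, and recombination in a few skin endothelial cells can be enough for angiosarcoma with your three genes. Such mice need CD31 staining and a careful hunt through skin vessels.

In your animals, Cre comes only from a plasmid electroporated into the ventricular wall. Skin endothelium does not carry the driver, so systemic tamoxifen has no CreER to activate there. You can go ahead with ordinary mapping of the brain.

Collect brains one to two weeks after induction, before tumors distort the anatomy. Cut evenly spaced sections from the olfactory bulb through the electroporated region, and report the proportion of tdTomato-positive cells expressing each marker in each mouse. Add NeuN if you want to account for mature olfactory neurons. Include electroporated littermates given vehicle to measure tamoxifen-independent recombination, and compare hemispheres to confirm targeting. Then age the cohort with your usual neurological and welfare checks.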